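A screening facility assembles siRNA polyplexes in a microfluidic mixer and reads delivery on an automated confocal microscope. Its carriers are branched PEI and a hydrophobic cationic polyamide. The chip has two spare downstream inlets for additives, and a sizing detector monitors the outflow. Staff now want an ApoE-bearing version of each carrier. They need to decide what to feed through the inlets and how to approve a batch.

**1. Most people would first feed polysorbate 80 through one inlet and ApoE through the next, then approve batches by size. What is wrong with that?**

The sequence comes from solid nanoparticles. A polyplex is an electrostatic assembly however it is mixed, and the surfactant can remove nearly all of its cellular uptake. The detector may still report good particles, zeta potential may look ordinary, and ApoE binding can even improve. Turning down the surfactant feed is unreliable because dilute polysorbate can destabilize PEI complexes.

**2. What should the line do?**

It should deliver ApoE alone to finished polyplexes. Set the polymer input, in pg, to pmol siRNA × nucleotides per duplex × N/P × mass per protonatable unit. PEI takes 43 g/mol and an initial N/P of about 7. Combine polymer and siRNA in 10 mM HEPES at pH 7.2 and hold for 30 minutes, off the chip if necessary. Bring ApoE to 12.5 µg/mL and allow one hour at room temperature. Vary this unoptimized dose in later runs. Any proposed surfactant must first pass an uptake test without ApoE.

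**3. What evidence should approve a batch?**

Approval should depend on internal fluorescence and target silencing. Load 24-well imaging plates with 50 pmol labelled siRNA per well for 24 hours without serum, including free siRNA and equal volumes of uncoated complexes. Quench external signal with trypan blue, using a label it can quench, and then image. Measure knockdown in parallel wells. For supporting information, spin another batch down twice for 10 minutes at 12,500 g and compare it with an ApoE standard by SDS-PAGE.

Anticipate a marginal improvement for PEI and a clearer one for the hydrophobic carrier. Support for this pattern is limited, so verify it with chip-made material. Add receptor-associated protein as a competitor to learn whether the improvement depends on receptors.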